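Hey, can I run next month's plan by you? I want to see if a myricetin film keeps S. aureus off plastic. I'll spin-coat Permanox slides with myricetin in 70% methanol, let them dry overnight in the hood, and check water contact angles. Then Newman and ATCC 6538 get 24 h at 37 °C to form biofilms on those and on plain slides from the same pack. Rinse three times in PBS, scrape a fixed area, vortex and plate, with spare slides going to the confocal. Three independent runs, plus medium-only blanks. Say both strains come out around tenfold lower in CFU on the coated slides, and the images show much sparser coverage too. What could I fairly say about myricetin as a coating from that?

The comparison is between plain plastic and plastic that has received both myricetin and solvent, so the first question is whether 70% methanol could produce the effect itself. It would have to leave an inhibitory residue or change the surface enough to cut colonisation by 90%. A spun layer of methanol and water evaporates long before overnight drying ends, and Permanox tolerates brief alcohol exposure well. A solvent-only slide would be a tidy addition, but is unlikely to alter the result.

A second possibility is that the coating lowers recovery, because cells clump or resist scraping. That could reduce CFU without reducing attachment, but it would not also make unscraped slides look much sparser. Agreement between plating and confocal imaging makes this an unlikely explanation.

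The third question is how the film acts. Some myricetin will probably dissolve or oxidise during 24 hours in warm medium. As a rough estimate, a thin film holding a few micrograms per square centimetre would give a few to tens of micromolar in the overlying broth, probably too little to stop bulk growth, although concentrations near the surface could be higher. Released compound, altered surface chemistry or easier detachment during rinsing could all contribute. These affect the mechanism and likely durability, but each would still be an effect of the coating. Contact angles show that the surface has changed without distinguishing among them.

It would be fair to say that myricetin coating reduced viable, rinse-resistant S. aureus biofilm on Permanox by about 90%, or one log, in two strains after 24 hours in vitro, with microscopy confirming lower coverage. That supports it as a promising antibiofilm coating, although colonisation was reduced rather than prevented. Claiming a specifically non-killing, anti-adhesive action would need planktonic counts and an early attachment measurement, while claiming lasting protection would need presoaked slides.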